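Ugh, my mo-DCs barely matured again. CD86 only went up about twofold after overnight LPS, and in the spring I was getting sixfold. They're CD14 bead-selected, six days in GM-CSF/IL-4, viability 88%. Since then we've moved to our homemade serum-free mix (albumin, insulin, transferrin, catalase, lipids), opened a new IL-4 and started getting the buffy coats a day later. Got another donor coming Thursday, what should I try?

My best bet is the serum-free mix. Mo-DCs have little CD14, so their LPS response depends heavily on the soluble CD14 and LPS-binding protein in serum. Try adding 2% human AB serum or your old FBS along with 100 ng/mL LPS from a fresh aliquot.

The catalase is also suspect. Days of exposure can blunt CD86 while raising oxidants inside the cells, possibly because they compensate by making more. Your dose may be too low for this, so test leaving it out from day zero.

Before Thursday, compare your unstimulated CD86 with the spring files. If it's higher at comparable settings, the cells may be maturing early and shrinking your fold change. Suspect endotoxin in the albumin or catalase, and swap to low-endotoxin stocks.

On Thursday, split the donor between your spring medium, the new mix and the mix without catalase. On day six, give each no stimulus, LPS, serum alone or LPS plus serum, then stain for CD86, CD83 and HLA-DR. Rescue by serum points to LPS delivery, while rescue by omitting catalase implicates the enzyme or its contaminants. CellROX on spare wells can show whether intracellular oxidants rose.

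The IL-4 comes next, especially if the cells remain CD14 high and CD209 low. Check its specific activity and run a well with another lot. Older buffy coats are my last suspect, but request a fresh one if everything responds poorly.

If you need working cells now, grow most in the spring medium. To stay serum-free, mature with TNF, IL-1β, IL-6 and PGE2, accepting little IL-12p70.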